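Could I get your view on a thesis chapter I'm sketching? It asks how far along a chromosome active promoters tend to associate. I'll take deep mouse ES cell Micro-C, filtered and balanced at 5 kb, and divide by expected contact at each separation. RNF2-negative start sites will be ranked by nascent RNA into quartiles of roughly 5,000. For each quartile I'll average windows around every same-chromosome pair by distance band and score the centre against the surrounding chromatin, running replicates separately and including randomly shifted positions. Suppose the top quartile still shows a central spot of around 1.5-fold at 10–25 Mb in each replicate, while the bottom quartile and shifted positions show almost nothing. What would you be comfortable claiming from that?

My first thought is whether this could just be A compartments, since active regions associate broadly at these distances. But compartment enrichment generally extends over hundreds of kilobases or more, so it would lift the centre and its surroundings together and largely cancel in your score. A focal spot that disappears on shifting the positions needs something local to the promoters. Balancing deals with their different recovery, and excluding RNF2-bound sites makes Polycomb clustering an unlikely source. With 5,000 sites per quartile, you should have roughly 100,000 pairs in that band, so a replicated 1.5-fold signal is well beyond counting noise.

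I would be comfortable claiming that highly transcribed, RNF2-negative promoters preferentially contact one another at separations of 10–25 Mb, far beyond individual domains, and that this tracks transcriptional activity. It is a population-average enrichment of rare contacts, and leaves open whether transcription causes it. For your chapter's question, the association reaches at least the 10–25 Mb band.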